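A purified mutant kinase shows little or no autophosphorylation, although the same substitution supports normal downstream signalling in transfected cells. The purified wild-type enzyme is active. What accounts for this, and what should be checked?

Most likely the mutant is a functional kinase that depends on help the cell provides. Autophosphorylation in isolation and downstream signalling measure different things.

- The substitution may impair self-activation, which an upstream kinase or binding partner bypasses in cells. Activate the purified protein with that kinase or partner, then measure initial rates on an external substrate.
- The protein may be marginally stable without chaperones such as Hsp90 and Cdc37. Check size exclusion and thermal shift against wild type. If it behaves poorly, express it cooler or in insect or mammalian cells.
- If the purified protein is a fusion, the tag may contribute. A mutant can be nearly inactive with GST yet active with MBP while wild type works with both. Compare the pair under a second tag, and ideally untagged, before calling the residue required.
- Overexpression may conceal a real defect, since a little activity can saturate a pathway. Titrate expression to endogenous levels and compare early time points and stimulus doses.
- The signal may come from endogenous kinase, or from the mutant acting as a scaffold or dimer partner. Repeat in knockout or depleted cells alongside empty vector and a known kinase-dead mutant. If the dead version also rescues, the readout doesn't require this kinase's activity.

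After confirming both construct sequences, the quickest first test is to immunoprecipitate mutant, wild type and kinase-dead protein from stimulated cells, assay them on a substrate and blot for activation loop phosphorylation. An active mutant points to the first three explanations, and an inactive one to the last two. The dead control reveals any copurifying kinase.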